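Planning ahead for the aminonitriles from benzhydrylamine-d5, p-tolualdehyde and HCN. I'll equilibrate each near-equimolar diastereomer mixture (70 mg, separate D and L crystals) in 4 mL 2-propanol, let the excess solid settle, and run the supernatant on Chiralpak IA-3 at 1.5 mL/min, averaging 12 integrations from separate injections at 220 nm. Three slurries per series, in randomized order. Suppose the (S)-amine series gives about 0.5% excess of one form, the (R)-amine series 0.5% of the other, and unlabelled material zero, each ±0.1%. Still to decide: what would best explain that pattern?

With a labelled amine of fixed configuration, your D and L aminonitriles are diastereomers, so their crystals can differ in solubility. Changing the amine's hand mirrors the system and should reverse the difference, while unlabelled D and L are enantiomers and must match.

Following the material into solution, each form divides between its own crystals and the 2-propanol. As long as both solids remain, solubility sets each concentration, and a small starting imbalance stays behind in the solid. Fines drawn up with the supernatant would add nearly equimolar material, mostly diluting the excess. Epimerization or reversion to imine after sampling would also tend to shrink it or remove both forms alike.

At the detector, a 0.5% excess is only 50.25 to 49.75, and tailing or baseline placement could readily produce that much error, which twelve injections would not average away. However, such bias should favour the same peak in all three series, since deuteration barely changes retention or absorbance at 220 nm. Your unlabelled zero limits it to about 0.1%, and it would not reverse with the amine. A coeluting impurity would have to switch peaks and contribute equally in the two series, which is much less likely. Random scatter is too small, with the labelled series a full percentage point apart.

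The best explanation is a real, isotope-induced solubility difference between the diastereomeric crystals. The form enriched in the supernatant is more soluble by about 1%, corresponding to roughly 25 J/mol at room temperature.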